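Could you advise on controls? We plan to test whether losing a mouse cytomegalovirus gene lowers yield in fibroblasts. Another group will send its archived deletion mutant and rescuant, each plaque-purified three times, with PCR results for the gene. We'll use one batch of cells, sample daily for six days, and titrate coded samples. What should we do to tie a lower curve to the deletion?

People usually worry first about variation between cells, but your single batch deals with that. I'd look at the assumption that two stocks with separate histories differ only where someone has checked. Lines change during routine handling, and their new properties are easily mistaken for the effect under study. In fission yeast, a stock can quietly acquire an antidote to a spore-killing gene, so that a working killer seems inactive.

For your viruses, each plaque pick could have fixed a chance variant. A harmful one in the mutant would inflate the gene's importance, while one in the rescuant could make it look dispensable.

You need evidence that the rescuant really shares the mutant's background. Donated herpesvirus pairs can have the expected alleles and still be a dozen or more protein-altering changes apart. Sequence the complete genomes of the lots you'll assay, and avoid passaging them further. Check that the deletion ends where stated and that near-fixed variants elsewhere occur in both. If the pair fails, remake it from one clone and resequence. Meanwhile, report the yield difference, adding that other mutations haven't been excluded.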